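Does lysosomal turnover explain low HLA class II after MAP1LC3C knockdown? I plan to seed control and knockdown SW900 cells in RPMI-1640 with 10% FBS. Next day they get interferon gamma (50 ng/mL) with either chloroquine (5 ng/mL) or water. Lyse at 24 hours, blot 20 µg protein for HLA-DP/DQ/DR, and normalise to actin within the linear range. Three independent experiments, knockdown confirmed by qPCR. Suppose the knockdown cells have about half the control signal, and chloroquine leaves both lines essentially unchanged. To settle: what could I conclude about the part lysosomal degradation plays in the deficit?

I first need to ask what makes a chloroquine chase work. It was established in cultured mammalian cells with acidic lysosomes, and it relies on enough weak base accumulating there to overwhelm buffering and proton pumping. SW900 cells should have suitable lysosomes, but the usual dose is roughly 10 to 100 µM. Here, 5 ng/mL is about 10 nM as the diphosphate, or 16 nM as free base, roughly a thousandfold too little.

Could accumulation over 24 hours make up the difference? I doubt it, since the usual doses already depend on that trapping, and the pumps keep restoring acidity. Degradation will almost certainly continue in both lines, and neither actin nor the knockdown qPCR would reveal this.

I also wonder whether the cells are simply making less HLA. Interferon gamma induces class II through CIITA, so a 24-hour blot largely reflects new synthesis. Halving that induction could explain the whole deficit, although this experiment cannot establish it.

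So I could conclude that knockdown cells contain about half as much class II, but nothing about the part lysosomal degradation plays. Unchanged bands are expected at this dose either way. I would check whether the units are a slip, then repeat with roughly 10 to 50 µM chloroquine, checking viability and confirming LC3B-II and p62 accumulation in both lines. I would also measure CIITA and HLA-DRA mRNA. A gap that narrows under verified blockade would support increased degradation, whereas a persistent gap with lower transcripts would point to reduced synthesis.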